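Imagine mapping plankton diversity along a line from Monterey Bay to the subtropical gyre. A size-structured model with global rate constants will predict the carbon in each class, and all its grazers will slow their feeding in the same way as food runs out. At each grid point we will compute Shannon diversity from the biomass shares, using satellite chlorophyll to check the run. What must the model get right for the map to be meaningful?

Diversity, H = −Σp·ln p, depends on the biomass shares p. Chlorophyll sums over classes, so matching it cannot fix those shares. We must check coastal biomass by group.

Each class's biomass reflects growth minus losses, including grazing. In a California Current model, diatoms come last if grazers share a low-prey refuge, and neither raising a common threshold nor removing the refuge rescues them. This motivates varying the threshold among grazers.

Write T = 0.012·V^0.27 mmol C/m³ for grazer volume V in µm³. These constants are adopted settings and do not follow from the algebra. With preference-weighted total prey F, the accessible food is X = max(F − T, 0). Saturation contributes X/(X + k), with half-saturation constant k, and the refuge contributes 1 − exp(−ΛX), with Λ = 1 m³/mmol C. Their product scales maximum grazing, replacing the two former factors.

In that model, diatoms then dominate the coast, although the largest stay absent and fewer, mostly small, grazer classes persist. Those gaps also affect H.

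So if our transect lacks diatoms, we rerun with this change alone, and map from it if diatoms, chlorophyll, grazer biomass and sizes agree adequately with observations.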